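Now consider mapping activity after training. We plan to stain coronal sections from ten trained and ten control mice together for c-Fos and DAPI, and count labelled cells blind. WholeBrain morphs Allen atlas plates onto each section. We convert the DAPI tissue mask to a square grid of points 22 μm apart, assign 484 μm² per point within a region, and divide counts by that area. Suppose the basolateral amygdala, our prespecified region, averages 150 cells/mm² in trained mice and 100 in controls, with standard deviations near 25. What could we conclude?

Our denominator is an area estimated from grid points, so we should compare the spacing with the size of the region. Each point correctly represents 22 × 22 = 484 μm². A basolateral amygdala profile of roughly 0.3 to 0.5 mm² contains about 600 to 1,000 points, and only those along the edge are ambiguous. Their errors mostly cancel, leaving an uncertainty of roughly 1% or less. The morphed outline may be slightly misplaced, but it defines both the count and the area, and we treat both groups alike. Neither error could plausibly create a 50% increase.

With mice as our units, the difference of 50 cells/mm² has a standard error of 25 × √(2/10), or about 11. This gives t ≈ 4.5 on 18 degrees of freedom, p < 0.001, and a 95% confidence interval of about 27 to 73 cells/mm².

We can conclude that trained mice have about 50% higher c-Fos-positive cell density in the basolateral amygdala, consistent with greater recent activation of this region after training.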